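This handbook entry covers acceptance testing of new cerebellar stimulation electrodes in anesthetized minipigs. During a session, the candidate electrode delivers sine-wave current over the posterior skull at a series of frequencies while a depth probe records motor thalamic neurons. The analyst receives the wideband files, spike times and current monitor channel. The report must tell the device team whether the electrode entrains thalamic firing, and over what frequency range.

Most people would begin with a standard phase-locking value or Rayleigh test. Used alone, either could fail a good electrode. Current through folded cerebellar cortex can excite differently oriented cells on alternate half-cycles, giving downstream neurons two opposing firing peaks whose vectors sum to almost nothing. Step 3 is the main protection against this.

1. Remove the artifact with a moving cycle-averaged template, and check that spike shapes match across phases. Harmonics survive a simple notch filter, and both they and spike dropout at the current extremes can imitate two peaks.

2. Convert spike times to stimulus phases θ, and draw a histogram for every neuron at every frequency. A neuron can have one peak at one setting and two at the next.

3. Always calculate both L1 = |mean(exp(iθ))| and L2 = |mean(exp(2iθ))|, and base the verdict on the larger. Peaks at 70° and 250°, for example, cancel in L1, but both land on 140° when doubled.

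4. Require that value to exceed 4.2/√N, where N is the spike count. This is deliberately above the 1% chance level for independent spikes, about 2.3/√N, and leaves room for testing several frequencies. Make sure the verdict holds at nearby thresholds.

5. Repeat the calculation with dummy cycle lengths unrelated to the stimulus or its harmonics, because bursting can raise the chance level.

6. Record a passing response as bimodal only when L2 is greater than L1, since one tight peak elevates both.

7. Report both frequency curves and the share of bimodal neurons. Keep the curves separate, because peaks must be half as wide to earn the same score on L2.

8. Fit each peak's unwrapped phase in radians against frequency in hertz, and divide the slope by 2π. A neural response should give a plausible delay. The rat value is around 5 ms, but neither rat timing nor rat frequency preferences can be assumed in pigs, so establish them from the full sweep.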